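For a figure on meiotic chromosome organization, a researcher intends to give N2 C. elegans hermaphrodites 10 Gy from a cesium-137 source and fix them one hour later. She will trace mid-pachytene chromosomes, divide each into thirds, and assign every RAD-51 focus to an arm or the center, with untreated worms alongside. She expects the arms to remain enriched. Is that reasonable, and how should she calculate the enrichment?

Each focus falls in one of three equal lengths of axis, two of which are arms. If A foci lie on arms and C in the center, the arm share is A / (A + C). An even spread gives two thirds.

The arms together are twice as long as the center, so their relative density is A / (2C). An even spread makes this ratio 1. The normal arm share of about 80% makes it 80 / 40, or 2.

Irradiation undermines her expectation when the dose is high. The bias is gone at 60 Gy, and foci favor the center at 100 Gy. At 30 Gy or less, however, it stays close to normal, and her dose is only 10 Gy.

Total foci can also fall well below predicted break numbers, but neither expression uses a predicted yield. Results vary among labs, and her untreated worms already provide the local check for this comparison.

Her expectation is therefore sound. She should keep 10 Gy, calculate A / (2C) for both groups, and read values near 2 as the usual arm enrichment.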